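What does a steady reading prove? A field spectrometer may estimate crop water status very consistently, yet disagree with the same model fitted with different mirrors and a different grating. Stray light and dark signal are possible causes. The offset can pass for a difference between sites.

Similarly, simulations of one protein may repeatedly favour one model of atomic forces, although the next protein could favour its rival. The repeats never sampled differences among proteins. In both fields, an important source of variation stays frozen while the error is calculated.

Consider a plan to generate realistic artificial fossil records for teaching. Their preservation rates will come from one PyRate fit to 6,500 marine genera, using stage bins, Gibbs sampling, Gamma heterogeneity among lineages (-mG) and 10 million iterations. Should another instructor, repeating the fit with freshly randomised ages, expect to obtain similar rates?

The only evidence of reliability will again be internal, and so blind to differences between fits. The chain stands where the spectrometer or protein stood, and its samples are the repeated readings. Its intervals may be too narrow, and the artificial records could inherit rates peculiar to that run. Spectrometers can be cross-calibrated, but this error has no established size or sign to subtract.

The second instructor may indeed get very different rates from an equally flat trace. Gibbs sampling with -mG can converge falsely on large datasets, probably because the richer model mixes poorly. Without -mG, its estimates are almost identical to those from Metropolis-Hastings. The fit should therefore omit -mG, with a note that all lineages are treated as preserving alike. Run ten age-randomised replicates, extend them until every effective sample size exceeds 200, and confirm agreement in each stage before exporting pooled rates.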